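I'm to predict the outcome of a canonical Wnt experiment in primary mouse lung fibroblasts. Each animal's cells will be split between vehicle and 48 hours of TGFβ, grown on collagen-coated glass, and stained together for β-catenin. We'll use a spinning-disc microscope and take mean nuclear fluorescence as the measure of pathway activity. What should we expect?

Most people would worry about variation between mice, but every animal supplies its own control. My concern is that the readout could grow for a reason unrelated to its meaning. Any group with plenty of such a side ingredient gets overrated. Protein interaction predictors, for example, can earn high accuracy by favouring proteins that bind themselves, which are easy guesses, while discovering almost no partners.

Here the cheap gain would come from more β-catenin in the entire cell. I suspect we'll see brighter nuclei and be tempted to call them activated.

In human intestinal fibroblasts, TGFβ can swell all these pools, even the dephosphorylated "active" one, with no canonical transcription. Findings elsewhere are mixed, and mouse lung cells may differ, so I must check. I'll add a whole-cell stain and calculate nuclear over cytoplasmic intensity per cell, each minus its secondary-only background. APC knockdown should push that ratio up. If TGFβ brightens both compartments but leaves it level or slightly down, I'll report accumulation, and measure AXIN2 expression to test whether transcription responds.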